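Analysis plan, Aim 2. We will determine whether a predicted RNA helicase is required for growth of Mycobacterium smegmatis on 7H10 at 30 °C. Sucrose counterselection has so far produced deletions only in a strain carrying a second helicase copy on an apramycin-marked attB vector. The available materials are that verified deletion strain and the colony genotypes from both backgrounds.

Existing counts will be reported as recovery data only, because viable mutants can be lost during allelic exchange. To test viability, we will transform the deleted strain with equal amounts of empty or helicase-carrying hygromycin-marked attB vector, selecting with hygromycin alone and allowing for slow growth. The endpoint is apramycin-sensitive swaps per microgram, verified by PCR and Southern blot. Similar yields will establish dispensability and supply the null. Swaps with only the helicase vector will support essentiality. Very rare nulls will be sequenced for suppressors, and failure of both vectors will prompt regulated depletion.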